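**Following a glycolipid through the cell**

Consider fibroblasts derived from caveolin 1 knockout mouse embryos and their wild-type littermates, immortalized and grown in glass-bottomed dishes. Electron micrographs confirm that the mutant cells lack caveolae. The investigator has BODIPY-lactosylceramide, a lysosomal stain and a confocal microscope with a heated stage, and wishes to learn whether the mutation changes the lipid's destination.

A slow, minor pathway is best tested under sustained load. After a cold pulse and 15 minutes of warming, both genotypes look alike, probably because other routes dominate. Use that condition as a control. For the test, maintain 5 µM albumin-complexed lipid for 3 hours at 37 °C, wash, chase for 1 hour, and image live with the lysosomal stain. Wild-type cells should concentrate lipid beside the nucleus, whereas mutants should accumulate it in lysosomes. This outcome has not been consistent between laboratories, so verify it by restoring caveolin 1.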